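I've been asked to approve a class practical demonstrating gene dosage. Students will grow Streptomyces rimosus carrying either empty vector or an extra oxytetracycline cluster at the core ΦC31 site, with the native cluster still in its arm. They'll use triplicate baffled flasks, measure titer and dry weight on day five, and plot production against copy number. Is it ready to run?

Unequal growth is what I'd ordinarily query, but the dry weights will account for that.

What bothers me is that the control omits the whole addition, when we mean to test just one thing about it. Anything else the addition brings gets booked to that one thing. I've read of this in assays for tagged proteins in delivery particles: untagged particles give some light too, so a buffer blank flatters the tag.

Our empty vector is that blank. It covers the backbone and the disrupted site, but not having a cluster in the core. Students might label as dosage a gain that comes from location.

A single moved cluster can produce as much as two copies, or no more than the parent. Reports conflict, so I need to check our strain before approving this. I'll delete the native cluster, confirm that production stops, integrate one verified copy, and ferment several clones beside the class strains. If they match the empty vector and two copies beat both, the demonstration stands. Until then, the handout must say that copy number, context or both could be responsible.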